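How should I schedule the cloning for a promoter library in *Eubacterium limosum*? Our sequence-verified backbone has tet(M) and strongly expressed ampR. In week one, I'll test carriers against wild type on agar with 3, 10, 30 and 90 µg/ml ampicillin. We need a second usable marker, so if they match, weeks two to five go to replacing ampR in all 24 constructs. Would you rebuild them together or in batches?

Many people would first want to exclude a mutated ampR, but your sequencing has done that.

Before choosing batches, look at what triggers the rebuild. A month of work hangs on a negative from one version of an assay. Such a result cannot distinguish a component that never works from one that works with a slightly different reagent, in another medium, or between the settings sampled. Here the component is ampR, and the only version tried is ampicillin agar in roughly threefold steps. Expect it to tell you to rebuild 24 constructs that may be fine.

In *E. limosum*, ampR fails on ampicillin plates but is usable in other ways. It protects to about 5 µg/ml ampicillin in broth, and selects on carbenicillin agar at about 15–25 µg/ml. The reason is unresolved. Simply swapping drugs in your series may not be enough, because 10 and 30 could fall on either side of that window.

I would spend week one titrating both drugs, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with the two strains sharing each plate. The limits above rest on thin evidence, so you need your own. If chamber space is short, favour carbenicillin from 5 to 35 µg/ml. In week two, plate a fresh transformation and a no-DNA control within your window, probably at 20–25 µg/ml, since dense spots can exaggerate resistance. Verify the plasmid in the colonies, and book the recloning only if these tests leave you without usable selection.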